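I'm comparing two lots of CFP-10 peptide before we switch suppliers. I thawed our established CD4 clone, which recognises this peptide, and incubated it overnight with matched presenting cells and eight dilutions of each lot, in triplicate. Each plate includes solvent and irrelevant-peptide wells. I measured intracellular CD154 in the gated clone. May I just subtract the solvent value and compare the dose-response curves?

Yes, that analysis suits your experiment. CD154 alone becomes risky when overnight cultures of mixed blood cells are used to decide whether a donor is sensitised to tuberculosis. Specific cells are then rare or absent, and non-specific expression can pass for a response. Experience varies between laboratories, so that use needs checking against donors of known status, with responder calls based on cytokines.

Your cells are a clone whose specificity is already known. You have no rare population to find and no donor to classify, so proceed as planned.

1. Subtract each plate's mean solvent percentage from its peptide wells, and confirm as usual that the irrelevant peptide stays near baseline.
2. Fit a four-parameter logistic curve to net CD154 percentage against log concentration for each lot.
3. If slopes and plateaus are similar, report the ratio of the half-maximal concentrations.
4. Repeat on separate days to obtain a confidence interval, and compare it with your normal acceptance range for a new lot.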